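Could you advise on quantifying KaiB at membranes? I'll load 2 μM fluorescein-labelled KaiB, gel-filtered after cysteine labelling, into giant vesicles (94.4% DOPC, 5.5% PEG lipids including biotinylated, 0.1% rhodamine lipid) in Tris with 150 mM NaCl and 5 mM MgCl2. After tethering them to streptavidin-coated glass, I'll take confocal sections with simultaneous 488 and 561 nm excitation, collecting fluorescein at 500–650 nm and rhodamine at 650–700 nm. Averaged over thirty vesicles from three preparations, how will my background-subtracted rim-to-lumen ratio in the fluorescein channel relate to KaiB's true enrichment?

The main thing I'd look at is your 500–650 nm window. Rhodamine lipid emits most strongly near 590 nm, and with the 561 nm laser on, most of its emission will enter the fluorescein channel. A notch filter at the laser line won't remove it, and neither will subtracting background measured outside the vesicle, because it sits exactly at the rim.

The amounts make this serious. At 0.1%, the bilayer carries roughly 3,000 rhodamines per square micrometre. Your 2 μM KaiB gives about 1,200 molecules per cubic micrometre, or roughly 350 per square micrometre across a 0.3 μm resolution width. Assuming one label per protein, rhodamine therefore outnumbers the nearby fluorescein by around eightfold. Laser powers will change the brightness ratio, but even a much weaker contribution would distort your measurement.

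Fluorescein sticking to lipid is a much smaller concern. It is anionic at typical Tris pH, has little affinity for PEGylated DOPC at this salt concentration, and gel filtration should have removed most free dye.

Your ratio will overestimate KaiB enrichment, possibly severalfold, and you will probably see a bright rim even with no binding. Averaging thirty vesicles preserves that bias. Acquire sequentially, collecting fluorescein at about 500–545 nm with only the 488 nm laser on, then rhodamine with 561 nm. Check residual bleed-through using vesicles without KaiB at identical settings. Use an encapsulated nonbinder such as fluorescein-dextran as your baseline, since optical blur puts the signal at the membrane position near half the lumen value when nothing binds.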